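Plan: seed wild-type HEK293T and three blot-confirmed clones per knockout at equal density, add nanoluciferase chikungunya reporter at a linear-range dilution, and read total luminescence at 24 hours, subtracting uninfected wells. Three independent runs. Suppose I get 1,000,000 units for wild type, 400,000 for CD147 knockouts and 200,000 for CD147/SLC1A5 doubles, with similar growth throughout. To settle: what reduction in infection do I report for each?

Consider what happens in one of your wells. Virus binds and enters over roughly the first hour, the cell begins copying viral RNA, and nanoluciferase accumulates over the following hours. Nearly all the light at 24 hours therefore comes from cells that the virus entered and replicated in.

One possible concern is that a knockout cell becomes infected just as readily but makes less light, perhaps because losing CD147 or SLC1A5 alters its metabolism. To explain your numbers, reporter output would have to fall 2.5-fold and fivefold for reasons unrelated to infection. That is unlikely in cells growing as well as wild type, since a general translation defect of that size should slow them noticeably. Nanoluciferase also needs no ATP, your dilution is in the linear range, and agreement across three clones makes a clonal quirk improbable.

The other consideration is timing. If your reporter is replication competent, the first infected cells release progeny within roughly six to eight hours, and their neighbours are glowing by the time you read. The signal then combines entry, replication and spread. That remains a valid measure of infection, although it doesn't identify the affected step or give the percentage of cells infected.

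Report a 60% reduction for the CD147 knockouts and an 80% reduction for the CD147/SLC1A5 doubles, describing these as infection measured by nanoluciferase activity at 24 hours. Equivalently, they retain 40% and 20% of the wild-type level, with the doubles 50% below the single knockouts. Normalise to wild type within each run and show the individual clones.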